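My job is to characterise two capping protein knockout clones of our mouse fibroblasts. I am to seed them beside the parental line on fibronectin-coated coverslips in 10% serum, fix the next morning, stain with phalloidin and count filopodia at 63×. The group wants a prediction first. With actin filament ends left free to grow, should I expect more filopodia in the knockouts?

That prediction considers only what pushes outward. Yet I would be scoring a shape in just one environment, and the environment affects shape too. When a fixed background works against a response, the tendency can be there with nothing to show for it. A matched control won't reveal this, since it sits in the same background.

My background is a surface that fibroblasts grip hard, and the knockouts make more and larger adhesions on it. Strong adhesion and spreading probably tighten the membrane until filopodia can't emerge, though that explanation is untested. What is known is that on fibronectin these knockouts fill with stress fibers and show no extra filopodia, whereas on bare glass or poly-L-lysine they form many. So I should expect little difference, and we could wrongly decide that capping protein doesn't restrain filopodia.

I need to vary adhesiveness before concluding anything. Bare glass and poly-L-lysine will be my main conditions, starting with 0.01% for 30 minutes and water rinses. Fibronectin, at 20 µg/mL for an hour, stays as the comparison. All three lines go sparsely on every surface in the same serum. The knockouts will hold poorly to the weaker surfaces, so I'll fix gently in warm 4% paraformaldehyde for 20 minutes. Then I'll subtract the parental count from each knockout count on each surface, and compare those differences.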